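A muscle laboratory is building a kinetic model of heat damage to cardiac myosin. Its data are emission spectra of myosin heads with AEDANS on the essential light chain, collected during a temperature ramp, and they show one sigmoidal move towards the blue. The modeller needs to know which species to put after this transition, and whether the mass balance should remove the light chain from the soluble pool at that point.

The mass balance depends on what emits after the step. Suppose a fraction f of the chains is released. With bound and free spectra B and F, the signal is

I(λ) = (1 − f)B(λ) + fF(λ).

The change is therefore f(F − B), whose direction depends on the free chain. That chain can emit a few nanometres bluer than the complex, so equating blue with burial in aggregates could remove soluble protein from the model.

1. Measure F and B before heating. This matters most, because their difference predicts the signature of release. If they match, release alone cannot explain the step.
2. Excite at 365 nm and calculate L = I450/I535, which rises with a blue shift. Normalize it and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] for midpoint T0.5 and width d.
3. The derivation assumes that F has no transition of its own, so heat the free chain and check that L stays flat.
4. Release affects the whole chain, so check that labels near and far from the interface give similar transitions.
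5. Aggregates could contribute a third spectrum. Delay them with an equal mass of αB-crystallin and check that the midpoint stays put.
6. Released chains should be recoverable. Cool aliquots taken during heating, spin at 140,000 g for 20 minutes and examine the supernatants on gels for light chain without heavy chain.
7. Identify the melting domain by calorimetry and by tryptophan I320/I365, which follows the motor domain. Use 1°C/min throughout because denaturation is irreversible, and omit the tryptophan-containing crystallin from tryptophan runs.

If these agree, include a soluble free light chain, probably released as the regulatory domain unfolds. Model the two events together, since their order remains unknown. Do not derive a release rate from pelleting, which depends on heavy-chain aggregation and can trap light chains.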